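A neuroscientist would naturally assume that one sampling rule treats all datasets alike. Yet when you look for the doughnut-shaped activity pattern of the brain's grid cells, choosing the busiest moments favours recordings, while choosing randomly favours simple simulations. Busy moments probably mean signal in one and noise in the other.

Cell biologists meet this when they give stem-cell-derived lung cells the supporting fibroblasts that tissue-derived cells need. The derived cells lose identity markers and look like worse imitations than they are. In both fields, a uniform procedure has taken sides.

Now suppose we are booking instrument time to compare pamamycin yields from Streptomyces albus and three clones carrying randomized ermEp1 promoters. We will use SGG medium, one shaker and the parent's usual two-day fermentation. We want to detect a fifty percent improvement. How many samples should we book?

Before counting, notice that everyone is being judged on terms set for one participant, and replication cannot remove that bias. Two days suits the parent as fibroblasts suit the tissue-derived cells. We could obtain tight error bars around a false conclusion that engineering failed.

You couldn't guess the direction from the word "constitutive". These promoters can start production later, at about 24 h instead of 12 h, and continue it for days after the parent peaks.

So begin with four strains in triplicate, sampled every 12 h through 96 h. That makes 96 samples. Add 18 and 30 h, making 120, and reserve space for cultures still climbing. The scatter at each strain's maximum will tell you whether you need more flasks. Alongside, run reporters normalised to dry biomass, so that timing, strength and balance between operons each get their own measurement.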